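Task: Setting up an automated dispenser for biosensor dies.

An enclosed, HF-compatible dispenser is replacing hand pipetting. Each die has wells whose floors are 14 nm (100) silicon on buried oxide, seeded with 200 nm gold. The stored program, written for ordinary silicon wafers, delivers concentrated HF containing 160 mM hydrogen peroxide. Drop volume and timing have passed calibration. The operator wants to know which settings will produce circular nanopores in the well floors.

Reset the delivered peroxide to about 20 mM while maintaining roughly 19 M HF. Load a fresh premix of water, 49% HF and 30% H2O2 in volume proportions of 160:320:1. Program 10–20 µL per small die and about 60 seconds of contact, and protect any bare backside oxide. Full HF precautions still apply, since a little on the skin can cause death.

The stored program relies on a high HF fraction to keep pores straight, which is inadequate for these thin floors. At 160 mM, gold tends to migrate laterally and open slits less than 10 nm wide and as much as several micrometers long. The probable cause is continued oxidation after the oxide has barred the way down. Accurate dispensing cannot prevent this.

Qualify one die before running a batch, because the setting rests on limited, qualitative evidence from 18 nm films. Begin SEM inspection at a field width of several micrometers. If you see slits, reduce peroxide by half at constant HF. Stray surface tracks are acceptable when differential interference contrast shows circular undercuts, typically 200–300 nm wide.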